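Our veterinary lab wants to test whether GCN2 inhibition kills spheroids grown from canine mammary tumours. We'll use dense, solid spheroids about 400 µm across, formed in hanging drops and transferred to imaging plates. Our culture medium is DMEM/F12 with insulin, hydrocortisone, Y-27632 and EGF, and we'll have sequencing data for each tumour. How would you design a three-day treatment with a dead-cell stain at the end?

Best answer: You'll probably be told that DMEM/F12 is too nourishing, but solid spheroids of that size can run short of nutrients inside whatever surrounds them. What catches my eye is that your culture recipe already includes a drug against cell death. Anything that helps cells survive handling may also help them survive a test compound, making the compound seem useless.

That drug is the ROCK inhibitor Y-27632. With it present, human colon cancer spheres can lose their entire core-death response to GCN2 inhibition. This isn't seen under every lab's conditions, and I can only suspect it in dog tissue, but you risk dropping a useful target.

Wash the spheroids when you transfer them, and restore Y-27632 to half. Divide each half between inhibitor and vehicle, checking that the two vehicle groups remain equally healthy and compact. Image cores and rims at 72 hours. If the inhibitor adds deaths only where Y-27632 is absent, the supplement is hiding its effect.

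Look up TP53 in your sequences too, since colon cells seem to need it for this killing. Before accepting a negative, show that the compound stops starvation from inducing ATF4 in dog cells. Keep glutamine withdrawal as a side experiment, because it has given opposite answers in different labs.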